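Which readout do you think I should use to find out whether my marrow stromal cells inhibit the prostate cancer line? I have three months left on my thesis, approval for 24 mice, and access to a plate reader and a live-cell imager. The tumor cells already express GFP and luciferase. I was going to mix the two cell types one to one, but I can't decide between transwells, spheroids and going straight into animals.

I'd start with direct co-culture on the live-cell imager, using GFP to follow tumor growth and luciferase as the endpoint. Both report only the tumor cells, whereas MTT or ATP assays would count the stroma too. It also captures contact effects that transwells miss, and gives you an answer within two weeks.

Seed about 2,000 to 3,000 tumor cells per well in black, clear-bottom 96-well plates. Keep that number fixed and add stroma at 0, 0.1, 0.3, 1 and 3 cells per tumor cell, since 1:1 alone could miss the effect. Include stroma-only wells for background and, as a crowding control, wells with fibroblasts or unlabeled tumor cells instead of stroma. Use the same medium throughout and fill the edge wells with PBS. Image every four to six hours for four or five days, then add D-luciferin at 150 µg/mL and read after ten minutes. Run four to six wells per condition with three independent stromal preparations, and treat the preparation as your replicate.

If you see inhibition, use 0.4 µm transwells to ask whether it needs contact. Spheroids are the better follow-up if the monolayer result is flat or crowding muddies it. Marrow stroma often promotes prostate cancer growth, so be ready to write up either direction.

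Decide on animals by week four. I'd use males, typically with a million tumor cells subcutaneously in 50% Matrigel, as your protocol allows. Fresh marrow stroma can suppress grafts at one cell per ten tumor cells yet do little at 1:1. This varies between labs and may not hold for expanded cells or prostate tumors, so check with eight mice each given no stroma, 100,000 or a million stromal cells, accepting that groups of eight will only detect a large effect. Human cells need immunodeficient hosts. Take blinded caliper measurements two or three times a week for four to five weeks, and weigh the tumors at the end, checking histology because stroma adds bulk.

Start expanding the stroma and book the mice now. If your line is slow to establish, as LNCaP is, the animal study may not fit, and a well-replicated culture study is the safer thesis chapter.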